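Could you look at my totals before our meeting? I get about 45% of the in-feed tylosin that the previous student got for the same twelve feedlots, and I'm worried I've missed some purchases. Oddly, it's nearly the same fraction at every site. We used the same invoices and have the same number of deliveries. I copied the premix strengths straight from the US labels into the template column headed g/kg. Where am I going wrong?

It looks like you've entered grams per pound in a column that expects grams per kilogram. US premix labels normally give strength in g/lb, and a pound is 0.4536 kg, so copying the number directly gives about 45% of the true total. Missed purchases wouldn't produce the same fraction at twelve sites with matching delivery counts. I haven't seen the spreadsheet, but you can confirm this in a few minutes.

1. Check the units on one label, then recalculate one delivery by hand. For example, a 50 lb bag at 40 g/lb contains 2,000 g of tylosin. If your sheet gives about 907 g, you've found the problem.
2. Save a copy, keep the label values and units in their own columns, and multiply the g/lb strengths by 2.2046 to fill the g/kg column. That makes 40 g/lb into 88.2 g/kg and 100 g/lb into 220.5 g/kg.
3. Convert only the rows labelled in g/lb. Supplements and complete feeds may be in grams per US ton, which you divide by 907.2 to get g/kg.
4. Confirm that the purchased weights are in kilograms. They probably are, because leaving both weight and strength in pounds would have cancelled the error.
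5. Recalculate and compare each feedlot with the previous student's figure. The ratios should now be close to one.

If a site is still out by more than rounding, compare it invoice by invoice, looking first at bag sizes, premix strengths and returns. Also check any other drugs you entered from US labels, such as monensin or chlortetracycline, since they may need the same correction.

For the meeting, bring one label and the original, corrected and previous totals side by side. If time is short, multiply your totals by 2.2046 and call them provisional until you've checked the rows.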